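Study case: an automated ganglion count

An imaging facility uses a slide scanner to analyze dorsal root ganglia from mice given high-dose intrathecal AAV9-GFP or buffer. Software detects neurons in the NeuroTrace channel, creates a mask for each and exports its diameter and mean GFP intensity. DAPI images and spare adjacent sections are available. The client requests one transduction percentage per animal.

Question 1. Why might flawless detection of every stained neuron still give a misleading answer?

Some intensely GFP-positive neurons can lack Nissl staining and so never receive a mask. If the true positive fraction is p and a fraction m of positives is missed, the software returns p(1 − m)/(1 − pm). Scanning more sections cannot remove this downward bias. Neurons replaced by satellite cell nodules also leave no entry, so the spreadsheet can hide toxicity.

Question 2. How should the facility change the count?

It should blind the files and retain the N NeuroTrace masks containing visible nuclei, without consulting GFP. The essential addition is to overlay these masks on unsaturated GFP scans and look outside them. A reviewer adds cells with neuronal dimensions, shape and an identifiable nucleus, flags them as Nissl-negative and tallies uncertain objects apart. Tight groups of small nuclei are recorded but excluded.

One threshold from identically handled buffer controls then gives P positives among the original masks and A among the additions. Each animal's report lists 100 × (P + A)/(N + A) and 100 × P/N. The correction lacks formal validation, and A may prove small. A second neuronal marker helps reveal cells with neither signal, though injury may dim that marker as well.

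Question 3. What must accompany the percentages?

The client needs a damage assessment. A blinded reader ranks adjacent hematoxylin and eosin sections from lesion-free, through increased mononuclear cells, to nodules replacing single or multiple neurons. Neurons per section and the shares below and above about 22 µm are compared with controls. Agreement makes extensive loss less likely, although measuring loss requires stereology. With lesions, the percentages apply to surviving neurons. With healthy tissue and hardly any additions, the original pipeline is acceptable, subject to rechecking for each new dose, lot, transgene or endpoint.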